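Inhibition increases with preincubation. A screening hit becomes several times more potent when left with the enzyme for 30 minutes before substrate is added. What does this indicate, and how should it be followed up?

This is time-dependent inhibition. In a screening hit, it most often means covalent reaction by the compound or an impurity. Other possibilities are redox cycling, aggregation, removal of an essential metal, and true slow, reversible binding, which can be valuable.

I would follow it up in this order:

1. Confirm the shift. Measure IC50 after 0, 15, 30 and 60 minutes, with a matched DMSO control at each time to allow for enzyme decay.
2. Check the material. Look for reactive groups, run LC-MS and test freshly dissolved, repurified solid. If activity disappears, suspect a breakdown product or contaminating metal.
3. Run one plate of interference controls. Protection by 0.01% Triton X-100 suggests aggregation, by about 100 U/mL catalase suggests peroxide, and by 1 to 5 mM glutathione suggests thiol reactivity. For a metalloenzyme, try adding back the metal. If the hit is a thiol or thione, also try 1 mM TCEP, in at least fivefold excess over compound. Such hits can form disulfides in DMSO that attack cysteines, including those in zinc fingers, and glutathione may protect only partly.
4. Test reversibility. Incubate enzyme at 100 times its assay concentration with compound at 10 times its IC50, then dilute 100-fold into substrate. Gradual recovery towards 90% of control indicates slow dissociation. No recovery means irreversible inactivation or very tight binding.
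5. Measure the intact protein mass. A single adduct suggests a specific reaction, while several suggest indiscriminate labelling. Labile adducts can be missed. Protection by substrate or a known competitive ligand supports action at the active site.
6. Characterise survivors. Fit progress curves and plot the observed rate constant against inhibitor concentration. Report kinact/KI for irreversible compounds, or Ki and off-rate for reversible ones, and counterscreen against an unrelated enzyme with a reactive cysteine.

Keep slow, reversible binders and selective covalent compounds, especially if an unreactive analogue retains some affinity. Drop aggregators, redox cyclers and indiscriminate electrophiles. Meanwhile, hold preincubation time constant across the series, or the IC50 values will not be comparable.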